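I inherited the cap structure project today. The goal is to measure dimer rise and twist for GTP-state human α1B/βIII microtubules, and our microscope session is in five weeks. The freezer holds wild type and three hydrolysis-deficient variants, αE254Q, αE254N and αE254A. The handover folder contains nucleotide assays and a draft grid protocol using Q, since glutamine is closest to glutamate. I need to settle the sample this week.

Chemical similarity is not enough for me to trust Q. Alone, it polymerizes too quickly, bends and probably captures just half the expansion. N alone is sluggish and binds EB3 in segments, while A hypernucleates and twists negatively. I need mostly N with a little Q, so my first reaction will contain 8 µM N, 2 µM Q and 1 mM GTP.

Our preparations may need a different ratio. I will try 5, 10, 15, 20, 25 and 30% Q from seeds with 40 nM EB3, running pure Q, pure N and wild type beside them. From a saturating exponential fit, I will pick the composition with wild-type speed, provided growth is straight and decoration is even.

What would convince me independently? I want turbidity-based nucleation and persistence length to resemble wild type, and 13 protofilaments to dominate without glycerol. Mass spectrometry of pellets will tell me what was incorporated.

I will freeze without EB3 and reconstruct without symmetry, expecting roughly 83.2 Å and +0.1°. I must label both as mimic values.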